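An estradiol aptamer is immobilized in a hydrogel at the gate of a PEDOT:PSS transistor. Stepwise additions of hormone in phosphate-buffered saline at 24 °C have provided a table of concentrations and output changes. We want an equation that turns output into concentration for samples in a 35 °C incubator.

Model the DNA as a capacitor with charge Q, thickness t, area A and permittivity ε. Its gate offset is Q/C = Qt/(εA). Neutral estradiol leaves Q unchanged, so the signal follows Δt, the bound minus unbound thickness. Multiplying by occupancy gives S = Smax·c/(K + c), with Smax roughly proportional to Δt.

Unbound thickness depends on temperature, so Smax can pass through zero and change sign while binding persists. The 24 °C table is therefore insufficient. Titrate at and around 35 °C, confirm a response, and insert the signed 35 °C parameters into c = K·S/(Smax − S).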